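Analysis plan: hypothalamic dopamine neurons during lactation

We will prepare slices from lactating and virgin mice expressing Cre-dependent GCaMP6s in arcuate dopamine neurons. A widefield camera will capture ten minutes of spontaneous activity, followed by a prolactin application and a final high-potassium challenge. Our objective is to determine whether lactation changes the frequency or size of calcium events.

Standard practice is to optimize illumination on controls and reuse it throughout, but that assumes both groups start about equally bright. Hormonal state can break this assumption. After gonadectomy, GCaMP6f in arcuate kisspeptin neurons can be several times brighter at rest, although the promoter is constitutive and neither indicator protein nor event rate appears higher. That evidence is sparse and concerns another cell type, indicator and manipulation, so we will assume no direction here.

Our first step will be to pilot high potassium in both groups, requiring unsaturated peaks in the brightest cells and detectable events in the dimmest. Every experimental slice will also receive a reference image at one nonsaturating setting.

If the groups need different recording conditions, only illumination will vary. We will align baseline histograms, starting with the 90th percentile under roughly 30% of the camera's range, and verify comparable bleaching. Underlying brightness will be approximated as (fluorescence − camera offset)/(measured power × exposure).

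Events will be detected in ΔF/F0 against each cell's own noise. Models will include slice and animal, and amplitude differences will be interpreted alongside resting brightness.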